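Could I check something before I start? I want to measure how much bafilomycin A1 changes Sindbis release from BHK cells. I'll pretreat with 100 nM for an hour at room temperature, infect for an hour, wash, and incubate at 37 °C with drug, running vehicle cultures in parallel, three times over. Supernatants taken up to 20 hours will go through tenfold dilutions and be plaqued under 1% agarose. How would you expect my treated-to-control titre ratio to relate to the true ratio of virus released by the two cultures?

A plaque records an infectious unit that enters an indicator cell and spreads. The titre ratio therefore follows infectious release unless something else supplies plaques or suppresses them.

Carried-over bafilomycin could suppress them, since it inhibits endosomal acidification at low nanomolar concentrations. A tenfold dilution leaves 10 nM, which could matter, but a thousandfold dilution leaves only 0.1 nM before the overlay dilutes it further. Sindbis grows to high titres in BHK cells, so even strongly inhibited late samples should be counted at that dilution or beyond. If the drug had no effect on release, both cultures would be counted at roughly a millionfold dilution and the ratio would be near one.

Residual inoculum could supply plaques. If treated cells released nothing, this would leave a low, non-rising titre and understate the inhibition. It matters mainly in the earliest samples, and a post-wash sample defines that floor.

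Noninfectious particles are invisible to the assay. Bafilomycin could alter glycoprotein maturation, but explaining a tenfold titre drop this way would require a tenfold loss of infectivity per particle. Fewer productively infected cells is the likelier main effect, and the count of infectious virus remains valid either way. Only a claim about total physical particles would require an RNA or protein measurement.

The treated-to-control ratio should therefore approximate the true ratio of infectious virus released, probably well below one, once titres exceed the post-wash floor. Only counts from the first dilution or two warrant a drug-spiked control. The ratio includes effects on entry and replication, so it does not isolate budding.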